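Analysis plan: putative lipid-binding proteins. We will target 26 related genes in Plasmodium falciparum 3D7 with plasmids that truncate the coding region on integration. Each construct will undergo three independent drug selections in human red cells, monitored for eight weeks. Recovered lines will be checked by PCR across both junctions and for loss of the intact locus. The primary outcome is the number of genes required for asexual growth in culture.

Targets yielding no integrants will be classed as undetermined and excluded from the essential count. Technical obstacles persist across selections and may block about a sixth of dispensable genes, or around four targets here, which could outnumber the essential members of a redundant family. Because that rate is uncertain, we will estimate ours using known dispensable controls. Unresolved genes will undergo DiCre excision, confirmed by PCR, with growth compared against mock-treated cultures over about four cycles. Only genes whose verified inactivation stops proliferation will count towards the primary outcome.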